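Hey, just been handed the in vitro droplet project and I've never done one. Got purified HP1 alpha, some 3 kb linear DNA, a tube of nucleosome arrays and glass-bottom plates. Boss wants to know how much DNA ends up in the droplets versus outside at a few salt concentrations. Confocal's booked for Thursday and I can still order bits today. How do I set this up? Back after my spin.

Measure DNA by spin-down, and use imaging to confirm droplets. Today, order PicoGreen, YOYO-1, proteinase K, BSA and low-bind tubes.

1. Block wells with 1 mg/mL BSA for an hour, then rinse.
2. Before Thursday, pilot 20 µL reactions containing 10 to 100 µM HP1α and 50 ng/µL DNA in 20 mM HEPES pH 7.5, 75 mM KCl and 1 mM DTT. Save the arrays for later.
3. Test 50, 75, 150 and 300 mM KCl, counting salt from the protein stock. Include DNA-only controls.
4. After 30 minutes, spin at 10,000 g for ten minutes. Digest supernatants with proteinase K, dilute and assay with PicoGreen. The loss relative to controls estimates droplet DNA.
5. Image unspun duplicates with 50 nM YOYO-1, treating brightness as qualitative because binding varies with salt.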